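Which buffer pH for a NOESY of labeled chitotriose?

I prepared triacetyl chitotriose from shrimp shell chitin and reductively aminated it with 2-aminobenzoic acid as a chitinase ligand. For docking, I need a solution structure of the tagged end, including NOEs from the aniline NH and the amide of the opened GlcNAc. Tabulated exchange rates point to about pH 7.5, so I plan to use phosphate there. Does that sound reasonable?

I would look considerably higher before committing. With this label on a hyaluronan tetrasaccharide, the pH to aim for is 9.4, where generic rates say the amide should be gone. The likely reason is that protonation drives aniline NH exchange even in weak base, whereas the sugar amide is unexpectedly tolerant. That is just one compound, and yours has different neighboring residues, so find your own optimum.

Tables cannot settle it. The two rates match at pH = [pKw + log10(kA/kB)]/2, with kA the aniline's acid-catalyzed constant and kB the amide's base-catalyzed constant. Tenfold errors in both can shift that by a full unit.

Using 95% H2O and 5% D2O, take 1D spectra from pH 6 to about 10 at your NOESY temperature, sampling densely past 8.5. Track those two protons specifically, since your other amides may fade at different points. Pick the pH that best serves the weaker one.

Before docking, assign proton and carbon shifts at that pH and at 6. If they barely differ, you have grounds to use the model at neutrality. Keep your untagged chitotriose out of the alkaline buffer, where it can epimerize.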